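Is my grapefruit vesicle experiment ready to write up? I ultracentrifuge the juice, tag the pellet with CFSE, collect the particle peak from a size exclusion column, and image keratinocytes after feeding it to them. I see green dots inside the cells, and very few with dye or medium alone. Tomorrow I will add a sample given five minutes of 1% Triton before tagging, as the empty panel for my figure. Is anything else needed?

Any protein-containing particle of the right size can acquire CFSE and emerge in your particle peak. That includes aggregates and vesicles that withstand brief Triton exposure, so tomorrow's panel could look just like today's, despite your clean controls. Save both peaks, compare their particle concentrations and fluorescence, and get electron micrographs. If membranes survive, try longer lysis in a larger detergent volume. If fluorescent particles lack membranes, try a density gradient. Neither remedy is validated, and the evidence comes from other material, so confirm that the labeled particles disappear before calling that panel empty.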